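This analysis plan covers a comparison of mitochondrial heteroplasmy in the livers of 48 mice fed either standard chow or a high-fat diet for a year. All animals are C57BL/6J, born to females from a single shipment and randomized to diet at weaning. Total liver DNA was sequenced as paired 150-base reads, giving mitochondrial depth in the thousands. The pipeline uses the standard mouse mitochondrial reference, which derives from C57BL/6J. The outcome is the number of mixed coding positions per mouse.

The choice of reference can distort such a comparison when some animals belong to a deep maternal lineage far from the reference. Those animals tend to gain false mixed sites despite high depth and strict filters, and they must be remapped to a sequence from their own lineage. Here, both diet groups share one inbred maternal line, which is also the source of the reference. There is no lineage mismatch to correct, so we will map once to the standard sequence.

1. All libraries will be aligned with identical settings. We will retain deduplicated, properly paired primary alignments with mapping quality above 30.
2. Only bases of quality 20 or higher will be counted. A position with fewer than five reads will be recorded as missing, and a covered position will be called mixed when its minor allele fraction is at least 0.15.
3. Mixed and missing coding positions will be tallied for each mouse. We will also check that depth is similar between diets.
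4. For each tally, the quality limit will be the upper quartile plus 1.5 times the interquartile range. No lineage-specific limits are needed. Mice above a limit will be left out of the consensus set and examined for contamination.
5. Mixed-site counts will be compared between diets with a rank-sum test, using cage summaries if animals were housed together. Because heteroplasmy is the outcome, we will report the comparison both with and without the excluded mice.

A difference between diets will be read in the ordinary way, since distance from the reference cannot account for it. The usual cautions still apply to individual calls, which may reflect nuclear copies of mitochondrial DNA or contamination. Our conclusions will cover only variants that reach the 15% threshold.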